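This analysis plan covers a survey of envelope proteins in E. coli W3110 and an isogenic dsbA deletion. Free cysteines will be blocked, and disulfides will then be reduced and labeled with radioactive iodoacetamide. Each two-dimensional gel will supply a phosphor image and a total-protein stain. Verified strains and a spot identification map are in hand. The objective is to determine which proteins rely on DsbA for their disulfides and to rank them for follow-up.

A quick ranking from shaken cultures would place some true substrates near the bottom. When oxygen is plentiful, they oxidize without DsbA well within a generation, leaving little reduced protein to detect. Equalizing aeration does not remove this bias, so our primary comparison will use oxygen-limited cells.

**Cultures.** Both strains will grow in MOPS-glucose at 37 °C in completely filled, sealed 15 mL screw-cap tubes. An aerated pair will accompany every independent replicate. Tubes will stand unshaken from an OD600 of 0.01–0.02, so that most synthesis follows the fall in oxygen. These starting conditions are unvalidated and will be piloted.

**Sampling.** Only spare tubes will be opened for density readings. Harvest will occur at OD600 0.4, or earlier if the pilot shows a plateau. On opening, 1.8 mL will immediately be mixed with 200 µL of ice-cold 100% (w/v) trichloroacetic acid and chilled for at least 20 minutes before blocking, reduction, labeling and electrophoresis.

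**Quantification.** Radioactivity and stain will each be normalized to EF-Tu, GapA, AhpC and GroEL. Whole-gel radioactivity is unsuitable because substrates contribute heavily to it. For every spot and oxygen condition, we will calculate:

R = (wild-type label / stain) ÷ (mutant label / stain)

**Selection.** Spots with a reproducible R of at least 1.5 will be ranked and examined for envelope localization and conserved cysteine pairs. Spots absent from the mutant will be listed separately as possibly degraded substrates.

**Acceptance.** OmpA should retain label in wild type, lose some in the aerated deletion, and lose considerably more in the sealed deletion. Failure will prompt checks for trapped air, medium oxidants and oxidation during processing.

**Interpretation.** We will report both conditions, since dependence at low oxygen need not hold in air. Filled tubes change metabolism and are not fully anaerobic. Prior support is limited, and direct oxidation by air remains an inference.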